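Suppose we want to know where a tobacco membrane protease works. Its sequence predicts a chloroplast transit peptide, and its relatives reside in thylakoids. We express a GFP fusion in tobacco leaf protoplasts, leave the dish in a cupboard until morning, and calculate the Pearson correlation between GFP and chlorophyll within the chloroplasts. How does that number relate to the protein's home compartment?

Chloroplast GFP is the sum of protein awaiting delivery and protein delivered. For a thylakoid resident, only the second pool tracks chlorophyll. Import fills the first pool even in darkness, whereas onward transfer can need light. A correlation near zero therefore fits either stromal residence or stalled delivery.

To separate these, vary illumination alone. Incubate half the cells lit and half dark for 12 hours at 22 °C, during the donors' daytime. A rise toward 0.7 in light, unmatched by a stromal marker, indicates thylakoids. This dependence is known from one Arabidopsis protein, so the pair also tests it in tobacco.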